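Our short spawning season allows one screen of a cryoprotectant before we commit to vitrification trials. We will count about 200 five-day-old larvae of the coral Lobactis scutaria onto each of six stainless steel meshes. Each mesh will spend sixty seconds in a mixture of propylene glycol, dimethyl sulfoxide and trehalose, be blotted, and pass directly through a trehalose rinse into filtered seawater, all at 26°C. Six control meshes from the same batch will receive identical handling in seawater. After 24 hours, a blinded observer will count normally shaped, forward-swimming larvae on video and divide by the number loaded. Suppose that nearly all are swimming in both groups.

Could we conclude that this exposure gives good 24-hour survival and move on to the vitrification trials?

Nearly all the larvae swimming a day later sounds convincing, but could the count flatter them? Dead coral larvae disintegrate quickly, so scoring only those still visible could conceal heavy losses. Here the denominator is the number loaded. Any larva that dissolves or sticks to a mesh therefore counts against survival, and requiring normal shape and forward movement excludes drifting bodies and spinning fragments.

Did they really receive the exposure? Seawater carried on the mesh will dilute the mixture somewhat, and sixty seconds may not bring internal concentrations to equilibrium. Still, propylene glycol and dimethyl sulfoxide are small, permeating molecules, and these tiny larvae lie directly in the solution. More importantly, the claim concerns this particular procedure. Whether it loads enough protectant to prevent ice is what the vitrification trials will determine.

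What about solution left after blotting and rinsing? If each transfer carried over a tenth, about a hundredth would reach the recovery dish before being diluted again in seawater. Any lingering exposure would tend to add harm, so good survival would mean they had tolerated that too. The same holds for osmotic shrinking and swelling, which the larvae undergo before being scored.

Could a few lucky meshes or delayed injury mislead me? Larvae on one mesh share their handling, so I regard this as six replicates per group. Yet if nearly all swim overall, no mesh can have failed badly, since losing one would remove a sixth of the total. Subtle injury might affect later settlement, but that lies beyond a claim about 24 hours. Cilia also need continuous energy, so coordinated swimming after a full day is good evidence of living, functioning tissue.

With that outcome, I would be confident in concluding that this exposure gives good 24-hour survival in the larvae tested. None of these concerns undermines the result or calls for spending more of the short season on screening. Move on to the vitrification trials.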